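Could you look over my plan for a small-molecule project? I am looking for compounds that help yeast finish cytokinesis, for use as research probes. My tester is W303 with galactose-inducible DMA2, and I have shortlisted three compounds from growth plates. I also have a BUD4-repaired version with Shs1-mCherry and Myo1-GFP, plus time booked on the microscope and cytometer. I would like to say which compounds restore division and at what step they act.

Most people would film the repaired strain and run cytometry on the original tester. That risks describing a complete rescue the filmed cells never achieve. Under DMA2 overexpression, hyperactive Tem1 gives septin clearance and growth with either allele, but division by cytometry only with native, truncated Bud4. Using just the repaired strain could likewise undersell a compound. Whether chemicals share this dependence is untested, so check each one.

1. Most importantly, test both alleles with matched markers. For each, prepare control, DMA2 alone, compound alone and both together, keeping solvent equal. Avoid a BUD4 deletion, which itself permits clearance.

2. Measure growth and DNA content in all eight conditions, and check uninduced cultures. Add galactose 30 minutes before G1 release and follow into the second cycle, watching for returning 1C or accumulating 4C.

3. Film both backgrounds every two minutes. Record whether collars split, clear or persist, whether myosin constricts and whether cells rebud.

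4. Verify the untreated defect in each background, then report clearance, constriction, division and growth separately by allele. Constriction without returning 1C points to a remaining septation or separation problem.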